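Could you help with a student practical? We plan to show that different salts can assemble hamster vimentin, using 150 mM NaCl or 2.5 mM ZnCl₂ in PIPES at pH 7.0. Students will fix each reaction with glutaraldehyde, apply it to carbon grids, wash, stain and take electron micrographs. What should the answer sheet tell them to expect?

Your students will see only what clings to a grid through washing. A preparation that suits one structure can miss another entirely. When bacteria make two kinds of protein-shelled compartment, each kind's purification can recover only its own enzyme activity, for unknown reasons.

Here, expect good 10 nm filaments with NaCl and sparse, irregular material with zinc, which the class will read as poor assembly. Zinc actually makes long, thick bundles, which probably stick badly or wash off, even when fixed.

Keep the grids for NaCl filaments, but have students mix 5 µL of 10 µM vimentin with 5 µL of 5 mM ZnCl₂ directly on a slide. They should cover it, wait 15 minutes and view it unwashed by differential interference contrast. A second slide containing some fluorescently labelled vimentin lets them confirm that the fibres are protein.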